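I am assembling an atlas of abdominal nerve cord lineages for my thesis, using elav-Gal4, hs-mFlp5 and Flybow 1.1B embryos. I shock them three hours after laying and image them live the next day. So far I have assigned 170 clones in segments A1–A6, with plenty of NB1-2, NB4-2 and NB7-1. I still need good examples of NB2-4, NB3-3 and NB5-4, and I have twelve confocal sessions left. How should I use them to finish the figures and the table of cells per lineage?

Spend most of those sessions on embryos shocked at stage 11. The three neuroblasts you need delaminate late, and recombination seems to take place only once a neuroblast has left the neuroectoderm. More three-hour shocks would mainly give you lineages you already have.

1. Let flies lay for one hour at 25°C. Age most plates to about 6–7 hours after laying. Keep a smaller, separate group for stages 5–8, at about 2.5–3.5 hours.
2. Seal the agar plates and give each a single shock in a 37°C bath. Try 28 minutes first, and shorten it if clones crowd together.
3. Move the stage 11 group to 14.5°C for 20 hours, then to 25°C for 2 hours. Give the younger group 16–18 hours at 14.5°C and 5.5 hours at 25°C. Cooling curbs extra switching, while rewarming improves fluorescence.
4. Take live stacks at stages 16–17, including the default GFP for cortex and neuropil landmarks.
5. After every session, count the clones of each lineage in each group. Watch for NB4-3, NB4-4 and NB6-4 too. If a target is still scarce, bring the shock closer to its delamination time before using another session.

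Keep your early-shock examples for the early lineages, since their stage 11 clones will omit several older progeny.

Head your table "labeled cells per clone," because the switch often follows the first division. Your NB1-2 clones may all lack TB, NB4-2 will rarely include RP2, and NB1-1 may never show aCC or pCC. Recognize them by location and their other axons, and list what is absent relative to dye-labeled lineages. For true totals, put DiI on single neuroectodermal cells.

The explanation is an inference from clone patterns, so let your own tallies guide the timing. Some lineages, particularly NB5-5, may escape both windows.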